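To learn what a set of neurons does, fly researchers silence it with tetanus toxin and compare behaviour with that of animals carrying an inactive version. Yet the inactive version can weaken behaviour too, possibly through indirect toxicity. The total deficit then looks smaller than it would beside animals carrying neither.

Mouse researchers tagging pain-activated neurons have a related difficulty. The needle used for a control injection excites the same brain region, so they wait about five hours for that response to fade before tagging. In each case, a supposedly blank procedure imitates the real one and erodes the difference.

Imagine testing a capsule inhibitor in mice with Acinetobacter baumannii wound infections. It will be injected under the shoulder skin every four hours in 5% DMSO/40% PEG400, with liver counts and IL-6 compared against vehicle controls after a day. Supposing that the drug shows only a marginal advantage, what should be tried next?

This comparison also rests on a single, heavily handled reference group, whose own response could conceal the treatment's. The solvent stands where the inactive toxin and the needle stood. At these strengths it inhibits Pseudomonas aeruginosa, and can lower that organism's organ counts, along with inflammation, from a distant injection site. Acinetobacter may respond differently, so masking is a suspicion, but one to resolve before abandoning the drug.

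Run growth curves with each solvent and the mixture, and compare vehicle with equal-volume saline in infected mice on the same schedule. An active vehicle should leave lower counts or IL-6. If it does, neither a delay nor a matched control will retrieve the lost effect, because solvent accompanies every dose. Reformulate with inactivity as the first requirement, beginning with 10–20% w/v aqueous cyclodextrin. Put that through the same checks, and repeat the drug test with both saline and vehicle groups.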